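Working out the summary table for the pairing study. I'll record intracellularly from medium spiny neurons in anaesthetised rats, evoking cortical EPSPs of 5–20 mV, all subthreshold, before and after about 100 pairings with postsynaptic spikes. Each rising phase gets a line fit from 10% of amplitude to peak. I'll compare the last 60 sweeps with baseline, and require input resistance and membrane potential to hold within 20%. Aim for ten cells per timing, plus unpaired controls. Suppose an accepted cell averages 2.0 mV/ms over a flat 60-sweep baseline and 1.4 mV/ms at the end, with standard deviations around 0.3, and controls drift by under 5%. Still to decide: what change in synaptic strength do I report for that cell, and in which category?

Let's follow the signal. Cortical stimulation releases glutamate, which drives a current that depends on membrane potential. Could we be losing driving force? From roughly −80 mV, with reversal near zero, we'd need about 24 mV of depolarisation to lose 30%. Our criterion allows about 16 mV, so a borderline cell could exaggerate the change, but controls drifting under 5% make that much drift unlikely.

Next, the current charges the membrane, and some leaks away. A resistance drop would shrink the EPSP, but we've capped that at 20%, and the rising slope is less sensitive to leak than the amplitude is.

Finally, the voltage becomes a fitted line. Fitting to the peak includes the rounded top, where later inputs can contribute, so we underestimate the steepest slope. However, no spikes enter these subthreshold fits, and the rounding largely cancels in the ratio unless the waveform changes substantially, which nothing here suggests.

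That leaves 1.4/2.0 = 0.70. The 0.6 mV/ms fall has a standard error of roughly 0.055, so it is well clear of noise even with some correlation between sweeps. We report a 30% decrease in EPSP slope, to 70% of baseline, and classify this cell as showing long-term depression over the period recorded.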